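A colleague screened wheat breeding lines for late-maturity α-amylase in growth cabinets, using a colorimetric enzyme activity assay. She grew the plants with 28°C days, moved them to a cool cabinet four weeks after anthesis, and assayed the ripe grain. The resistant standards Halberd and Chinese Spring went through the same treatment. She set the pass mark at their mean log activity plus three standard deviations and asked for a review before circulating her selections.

Circulated now, this list could label susceptible lines as resistant. Both standards are tall wheats with 7B (LMA-1) resistance, which can fail when cooling follows warm growth. An activity assay detects the extra enzyme just as an ELISA does, so her pass mark may be inflated.

She should rerun with negatives that normally stay low after shock, such as Hartog and Janz, alongside susceptible tall and semi-dwarf controls. Every control needs shocked and unshocked replicates. The run counts only if the negatives stay near their unshocked activity and the shocked susceptibles read clearly higher.

She can then apply her formula to the shocked negatives alone, recalculating it each run and validating it locally. Halberd and Chinese Spring serve only to show baseline and induction severity. Laboratories differ on whether such standards rise, so she should check her own paired sets.

Tall lines that barely fail deserve a retest, because semi-dwarf negatives can be strict. Lines failing only after warmth and shock should be regrown unshocked, with 22–23°C days and 15°C nights, before rejection.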